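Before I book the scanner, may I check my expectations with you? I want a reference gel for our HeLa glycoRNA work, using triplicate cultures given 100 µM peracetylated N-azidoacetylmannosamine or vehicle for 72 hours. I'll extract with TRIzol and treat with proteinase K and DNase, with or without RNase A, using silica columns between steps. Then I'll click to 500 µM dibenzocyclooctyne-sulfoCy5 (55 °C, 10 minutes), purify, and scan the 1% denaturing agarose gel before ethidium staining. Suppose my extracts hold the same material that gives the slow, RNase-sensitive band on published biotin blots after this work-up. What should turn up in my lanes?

The detail I notice is that you're swapping biotin and a membrane for sulfoCy5 read directly in the gel, so I wonder whether the band could move or turn out to be different material. For that, the label would need to react with different groups or dominate the molecule's migration. But both reagents use the same cyclooctyne to find the same azido-sialic acids. The dye adds roughly a kilodalton and a little negative charge per site, which is unlikely to move a broad, very slow band much on 1% agarose. Skipping transfer could alter relative intensities, but you're supposing that the blotted material is present, and it will already be in the gel. As for the RNase response, digestion and column cleanup both happen before the dye goes on, so the choice of label can't affect them.

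I'd therefore expect the familiar pattern. The azido-sugar samples without RNase should give a broad Cy5 band high in the lane, around or above 28S rRNA, with some variation in intensity among the triplicates. That band should be largely or completely absent after RNase A and column cleanup. Vehicle lanes should show only faint background, and any leftover free dye should run well clear of the band.

Ethidium should then show comparable 28S, 18S and small RNA in the undigested labelled and vehicle lanes, and essentially nothing intact after RNase. Go ahead and book the scanner.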